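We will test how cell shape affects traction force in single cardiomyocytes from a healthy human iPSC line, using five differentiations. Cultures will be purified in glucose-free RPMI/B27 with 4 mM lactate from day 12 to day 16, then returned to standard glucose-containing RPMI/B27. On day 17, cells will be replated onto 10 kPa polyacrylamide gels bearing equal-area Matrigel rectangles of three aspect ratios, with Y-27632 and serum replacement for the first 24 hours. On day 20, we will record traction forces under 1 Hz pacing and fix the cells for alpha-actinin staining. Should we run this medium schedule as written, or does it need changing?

What gets recorded is gel deformation under a paced cell, and what I want from it is the effect of shape on contraction. For the medium schedule to spoil that, it would have to prevent measurable beating or affect one aspect ratio differently from another.

I start with the lactate step, since glucose withdrawal is a stress and could leave survivors contracting differently. Four days at 4 mM is an ordinary selection, though, and the cells have glucose back for a day before replating and four days before recording. All three shapes draw on the same purified population, and there is no disease genotype whose sensitivity to starvation could masquerade as the effect of interest. Dropping selection would mainly put more non-myocytes on the patterns.

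Y-27632 catches my attention because ROCK inhibition lowers cytoskeletal tension, which is close to the readout. But it comes off on day 18, its action is reversible, and 48 hours is ample for washout. The serum replacement leaves at the same time. Both help isolated cells survive, so removing them would cost something for little gain.

Then I wonder about RPMI's low calcium, roughly 0.4 mM, and the youth of the cells. Both will tend to keep absolute forces modest. Still, these cells normally beat in RPMI/B27, a 10 kPa gel is soft enough to register that, and the comparison is between shapes in identical medium. Three days on the patterns should allow spreading and myofibril alignment, which the alpha-actinin stain will show anyway. Equal areas and fixed pacing take care of size and rate, and five differentiations let me see whether the effect holds across batches.

I would run the medium schedule as written. I am fairly confident that it supports a fair comparison of the three shapes.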